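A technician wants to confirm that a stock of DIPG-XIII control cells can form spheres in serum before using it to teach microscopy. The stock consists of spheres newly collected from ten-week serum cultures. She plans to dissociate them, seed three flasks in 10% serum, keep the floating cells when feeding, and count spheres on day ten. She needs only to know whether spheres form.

**Question 1. When would day ten be too early to look for spheres in this line?**

It would be too early for cells meeting serum for the first time. Those cells attach and pass through two to three weeks of increased death before spheres return. At day ten, they can look much like ASCL1 or K27M knockouts, which do not regrow spheres. Such cultures are counted at four to five weeks.

**Question 2. Which detail determines the timing here?**

Her starting spheres have already been selected by ten weeks in serum. Cells with that history re-form spheres within days of re-exposure, so ten days allows enough time to see them. She is asking only about this stock, and draws no conclusion about how unexposed cells behave.

**Question 3. Should she alter her plan?**

No, a month of culture is unnecessary for her purpose. She can average ten random fields under a 10x objective and multiply by flask area divided by field area. She should count on day ten and accept the stock if spheres are present.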